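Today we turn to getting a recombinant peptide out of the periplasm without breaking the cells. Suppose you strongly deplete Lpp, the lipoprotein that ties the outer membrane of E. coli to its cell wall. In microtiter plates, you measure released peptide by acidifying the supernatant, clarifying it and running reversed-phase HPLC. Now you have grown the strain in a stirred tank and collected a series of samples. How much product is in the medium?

First, heat whole, untreated supernatant in SDS sample buffer and run it on a Tricine gel beside purified standards. Within the Coomassie stain's linear range, micrograms of intact peptide divided by microliters of original supernatant gives g/L.

Why bother? These cells shed outer membrane vesicles that probably enclose the peptide, so acid treatment and HPLC can miss almost all of it. Detergent dissolves vesicles. A spike is never enclosed, and plate cultures can behave differently, so neither validates your assay. Trust HPLC only when it matches the gel on early, middle and late tank samples.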